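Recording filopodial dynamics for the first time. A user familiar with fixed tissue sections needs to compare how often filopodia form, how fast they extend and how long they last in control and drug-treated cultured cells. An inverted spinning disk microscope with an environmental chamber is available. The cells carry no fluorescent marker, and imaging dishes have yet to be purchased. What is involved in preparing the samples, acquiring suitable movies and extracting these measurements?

Film the cells unlabeled by DIC or phase contrast. Buy 35 mm #1.5 glass-bottom dishes, coat appropriately (often 10 µg/mL fibronectin) and plate sparsely a day ahead. If contrast is poor, express a little membrane-targeted GFP and use low laser power.

Equilibrate the chamber for an hour at 37°C with humidified 5% CO2. Using 60x or 100x oil and focus lock, acquire every 2 seconds for 10 minutes, longer if many filopodia outlast the movie. Record 10 to 15 cells per condition in three independent experiments, matching vehicle and treatment time.

Analyze blinded in Fiji. Count new filopodia per edge length per minute, take extension speed from kymograph slopes, and time lifetimes from appearance to disappearance, flagging incomplete ones. Compare experiment means, since filopodia are not independent replicates.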